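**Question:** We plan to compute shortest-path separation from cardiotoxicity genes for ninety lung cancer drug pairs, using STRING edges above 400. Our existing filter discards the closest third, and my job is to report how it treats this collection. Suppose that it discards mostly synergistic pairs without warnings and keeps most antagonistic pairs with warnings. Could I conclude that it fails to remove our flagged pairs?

**Best answer:** You're comparing groups on a score that may respond to something besides the property of interest. That can single out whichever group has more of the extra trait. Here, synergistic, unflagged pairs tend to sit closer to toxicity and disease genes alike, perhaps because they have more targets or better-connected ones.

For that to mislead you, though, you would have to infer something biological from closeness, such as that the discarded pairs damage hearts. You're only asking which pairs the filter removes, and the warning labels supply an independent answer key. Even if target number explained every distance, the same flagged pairs would still get through.

So yes, you could. Run the filter exactly as it stands, tabulate kept and discarded pairs against warning status, and report the fraction of flagged pairs it misses.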